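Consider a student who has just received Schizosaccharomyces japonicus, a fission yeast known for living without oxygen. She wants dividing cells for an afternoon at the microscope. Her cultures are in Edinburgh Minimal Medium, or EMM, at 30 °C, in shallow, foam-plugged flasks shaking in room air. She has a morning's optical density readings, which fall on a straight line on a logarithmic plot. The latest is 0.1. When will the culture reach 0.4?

She should expect it in two doubling times. Let us see why the ordinary calculation is enough.

When would we hesitate over this medium? We would do so if the culture were strictly anaerobic. The species needs no added sterols under those conditions, and at 37 °C it can grow in EMM about as fast as it does in air. Yet experience with anaerobic EMM varies between laboratories, for reasons unknown. You would therefore check it in your own setup, after an anaerobic passage in the same medium, before trusting any timetable.

Now look at her flasks. They are shaking in air, and foam lets oxygen through. These are aerobic cultures, so she has no reason to change the medium or add a passage.

She fits the natural logarithm of optical density against time and calls the slope μ. Her doubling time is ln(2)/μ. The cells are already growing exponentially, so there is no lag to add, and the wait is ln(0.4/0.1)/μ. She can book the microscope accordingly.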